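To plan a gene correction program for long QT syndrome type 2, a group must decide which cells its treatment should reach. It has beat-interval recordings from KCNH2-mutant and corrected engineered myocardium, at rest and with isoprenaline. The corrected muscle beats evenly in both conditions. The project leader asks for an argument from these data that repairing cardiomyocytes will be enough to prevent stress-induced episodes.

Rhythm under stress reflects nerve output acting on muscle. Repairing cardiomyocytes leaves sympathetic neurons mutant and potentially hyperactive. Isoprenaline omits their contribution and can regularize even unrepaired muscle, whereas neuronal activation can produce irregularity despite propranolol. These recordings therefore cannot establish sufficiency.

It follows that the deciding preparation is corrected muscle fused with mutant sympathetic organoids. Under 100 nM atropine, deliver 30 µM nicotine and calculate the interval standard deviation for the opening 30 seconds. A larger rise than in fully corrected innervated tissue argues against muscle-only repair. Evidence is sparse and variants differ, so test each one.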